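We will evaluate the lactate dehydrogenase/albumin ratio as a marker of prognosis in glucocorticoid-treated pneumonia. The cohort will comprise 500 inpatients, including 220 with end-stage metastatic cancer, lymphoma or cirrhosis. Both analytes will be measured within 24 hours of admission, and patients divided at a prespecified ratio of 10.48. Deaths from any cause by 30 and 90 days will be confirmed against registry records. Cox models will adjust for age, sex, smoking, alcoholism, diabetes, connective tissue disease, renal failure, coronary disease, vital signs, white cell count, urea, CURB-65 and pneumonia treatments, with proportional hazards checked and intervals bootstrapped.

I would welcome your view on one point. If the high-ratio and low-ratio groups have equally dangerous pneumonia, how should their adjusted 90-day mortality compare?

Your question turns on what else moves this ratio besides pneumonia. Starting with the sample, a difficult draw or rough transport can release lactate dehydrogenase from red cells, while intravenous fluids dilute albumin. Either could push a borderline patient across 10.48, but to create a sizeable mortality difference it would have to happen often and preferentially in those who later die. With equally dangerous pneumonia, these effects should mostly add noise.

The larger influence is already present on admission. Metastatic cancer and lymphoma can raise lactate dehydrogenase severalfold, while cachexia and cirrhosis lower albumin. For illustration, 250 U/L over 35 g/L gives about 7, whereas 400 over 25 gives 16, and the underlying disease alone could easily account for that difference. Your 220 end-stage patients, 44% of the cohort, will therefore tend to fall in the high-ratio group. Many will die of those diseases within 90 days, and the registry will correctly count them all.

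None of these three diagnoses is in your adjustment list. Alcoholism is only a partial proxy for cirrhosis, and CURB-65 does not measure tumour burden or hepatic reserve. As a rough illustration, if 90-day mortality were 50% with end-stage disease and 15% without, groups containing 65% and 25% such patients would have mortalities of about 38% and 24%, despite identical pneumonia. Neither bootstrapping nor checking proportional hazards would expose that confounding.

I would therefore expect the high-ratio group still to show higher adjusted 90-day mortality, with a hazard ratio above one. The ratio would be predicting death through terminal comorbidity, which you could mistake for information about the pneumonia. Add metastatic cancer, lymphoma and cirrhosis to the model, with severity measures where available, and repeat the analysis in the 280 patients without them. Under your premise, the hazard ratio should then move substantially towards one.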